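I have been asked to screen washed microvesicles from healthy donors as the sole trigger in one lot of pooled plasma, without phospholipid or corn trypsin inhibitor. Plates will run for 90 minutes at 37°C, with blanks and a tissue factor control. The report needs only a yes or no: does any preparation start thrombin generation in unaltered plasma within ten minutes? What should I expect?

Variation between plasma lots would be the obvious worry, but I have only one. More interesting is the small stimulus facing a natural brake, which tends to give drawn-out, unreliable responses. Tissue factor pathway inhibitor does that to weak vesicles. To quantify them, I would block it with antibodies and use plasma from low-contact-activation tubes.

But that damage matters only if I need late timings, peaks or areas. I may well get unfinished curves, yet an onset at 25 minutes and one at 40 both mean no. Any delay imposed by the inhibitor belongs in an answer about unaltered plasma.

I expect mostly negatives, then, and they will be valid. I'll leave the plasma as it is, check the controls as always, and score each preparation at ten minutes.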